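When does a tool do more than its label says? Hydroxyurea is meant to pause cell division, yet after a week at a high dose, young liver flukes still have few dividing cells days after washout. Their stem cells may have died, so genuine stem-cell genes can fail a test that demands recovery.

Likewise, a protein fragment that dislodges the scaffold AKAP9 from the Golgi serves well in brief experiments on rat neurons, but reduces survival over days. Dying neurons grow no axons, exaggerating the scaffold's importance. Both tools, pushed far enough, add injury to their advertised action.

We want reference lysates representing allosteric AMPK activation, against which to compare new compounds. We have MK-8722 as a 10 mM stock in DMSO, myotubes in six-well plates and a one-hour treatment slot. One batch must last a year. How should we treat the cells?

A standard invites generous dosing, and with it damage that passes for the intended effect. Our counterpart to the stem cells and neurons is mitochondrial respiration, which falls at 10 µM. AMP can then rise and activate AMPK indirectly, building energy stress into every later comparison. Unlike the neurons, these cells need not die, so counting them won't help.

1. Titrate from 0.1 to 10 µM for one hour in the final medium, alongside vehicle and a phenformin stress control.
2. Blot for phospho-ACC, phospho-raptor and AMPK phospho-Thr172.
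3. Regard climbing phospho-Thr172 as a warning. The drug can also shield that site from phosphatases, so measure respiration if in doubt.
4. Prepare the batch at the smallest dose giving strong substrate bands and near-baseline Thr172.
5. If titration is impossible, use 1 µM. Dilute the stock tenfold in DMSO, then 1:1,000 into medium.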